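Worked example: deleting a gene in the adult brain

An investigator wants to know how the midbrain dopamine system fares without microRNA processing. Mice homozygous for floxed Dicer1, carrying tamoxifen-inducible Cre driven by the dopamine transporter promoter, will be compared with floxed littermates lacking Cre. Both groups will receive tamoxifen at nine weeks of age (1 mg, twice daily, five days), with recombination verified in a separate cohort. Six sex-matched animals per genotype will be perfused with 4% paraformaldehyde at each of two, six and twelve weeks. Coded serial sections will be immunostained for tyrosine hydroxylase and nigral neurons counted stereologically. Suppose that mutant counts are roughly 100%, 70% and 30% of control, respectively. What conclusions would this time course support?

If I follow one nigral neuron, it loses Dicer1 during the tamoxifen week but keeps its existing enzyme and microRNAs for a while. As these decay, its gene regulation drifts and stress accumulates. Normal counts at two weeks fit that lag, and perfusion fixes the cell too quickly for handling to erase its tyrosine hydroxylase.

Could it still be alive but unstained? Sick dopamine neurons can reduce this enzyme, so I take that seriously. However, a dim cell still gets counted. To explain the result without death, about 70% of the population would have to fall below detection and persist that way. Some probably pass through such a stage, but sustained Dicer loss kills many neuronal types, making degeneration the likelier explanation for most of the deficit. Cre toxicity is also uncontrolled, but a brief activation is unlikely to cause such a large, delayed, continuing loss.

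I would conclude that adult nigral dopamine neurons need Dicer for their maintenance, with delayed, progressive loss of tyrosine hydroxylase-positive cells that most likely reflects degeneration. Nissl counts on adjacent sections would refine how many have actually died. The result implicates microRNA processing, without identifying particular microRNAs or the mechanism of death.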